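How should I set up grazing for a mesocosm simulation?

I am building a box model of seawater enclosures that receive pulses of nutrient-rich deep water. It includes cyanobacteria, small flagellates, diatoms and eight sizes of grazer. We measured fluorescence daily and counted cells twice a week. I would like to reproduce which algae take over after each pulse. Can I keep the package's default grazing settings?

Check whether the defaults make every grazer stop eating at the same food concentration. If so, picoplankton may win and diatoms stay rare despite your nutrient pulses, even with believable chlorophyll.

Make that cutoff grow with body volume V (µm³), using T = 0.012·V^0.27 mmol C/m³. Sum each grazer's prey, weighted by size preference, into F, and pass max(F − T, 0) to its feeding curve. Small grazers then keep cropping small cells while diatoms accumulate.

Support comes from regional modeling, so test both versions against your enclosure counts.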